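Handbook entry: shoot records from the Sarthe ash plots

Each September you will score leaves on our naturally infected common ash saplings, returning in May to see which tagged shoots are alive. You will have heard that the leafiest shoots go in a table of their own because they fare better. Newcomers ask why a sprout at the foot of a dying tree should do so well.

The cause is unsettled, though it might reflect where and when sprouts get tagged. Very vigorous shoots show less leaf necrosis and much lower mortality by the next growing season, a finding based on a small, unmatched sample.

1. Grade trees by their crowns, because a thriving collar sprout could disguise a sick sapling.
2. Exclude shoots with over 20 leaves from the main analysis, because they could lower damaged trees' scores.
3. Report the exclusion with their share, necrosis and mortality, so the information remains available whatever the cause.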